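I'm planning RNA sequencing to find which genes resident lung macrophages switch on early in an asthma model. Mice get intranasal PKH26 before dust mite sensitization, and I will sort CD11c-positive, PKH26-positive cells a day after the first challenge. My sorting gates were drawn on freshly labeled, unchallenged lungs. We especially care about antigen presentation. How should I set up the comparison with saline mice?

Pilot the sort in labeled, allergen-challenged mice on your collection day and later that week, with labeled saline and unlabeled challenged controls. Dendritic cells can transiently acquire PKH26, so their transcripts could masquerade as induced antigen presentation. Unchallenged lungs, later harvests and negative monocytes or granulocytes cannot exclude this. Its extent is poorly established, so measure labeled dendritic cell counts and fractions yourself. Require CD64 and MerTK before selecting on dye. Cells gated as interstitial macrophages can label from the outset too, so determine their baseline and sort them separately.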